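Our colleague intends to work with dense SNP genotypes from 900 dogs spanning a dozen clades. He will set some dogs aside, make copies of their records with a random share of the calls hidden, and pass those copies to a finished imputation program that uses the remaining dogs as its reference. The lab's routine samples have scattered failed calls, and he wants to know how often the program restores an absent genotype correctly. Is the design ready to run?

Go ahead with hiding calls, and leave every visible genotype as it is.

There is a similar-looking job in which hiding calls is a poor choice. When a small contrastive encoder learns dog clades by matching corrupted copies of dense genotypes, training with masking alone gives about four times the held-out error of training with random one-allele flips. In that job, flipping should be the main augmentation.

Here, however, the program is finished, and nothing learns from the altered copies. The hidden calls are test questions, and missingness is the very condition he wants to test. Flipping alleles would feed the program false evidence at neighboring markers, so the score would mix its ability to fill gaps with its response to wrong calls.

The usual procedure is therefore the right one:

1. Keep the test dogs out of the reference panel, so that the program cannot look up their answers.

2. Save an untouched copy of their genotypes. Only calls that are actually known can be scored.

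3. Hide known calls in amounts and patterns resembling the failures in routine samples, since those are the samples the score should describe.

4. Run the program with the settings that the lab will use in practice.

5. Compare imputed and saved genotypes at the deliberately hidden positions only. Divide the number restored correctly by the number hidden. Counting visible positions would inflate the result.

6. Break the score down by clade and allele frequency. Guessing the commonest genotype already does well at markers with rare alleles, so show that baseline alongside it.

7. Repeat with fresh random selections of hidden calls to see how much the score moves.

The design answers the question he is asking. Approve it with masking as the only alteration.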